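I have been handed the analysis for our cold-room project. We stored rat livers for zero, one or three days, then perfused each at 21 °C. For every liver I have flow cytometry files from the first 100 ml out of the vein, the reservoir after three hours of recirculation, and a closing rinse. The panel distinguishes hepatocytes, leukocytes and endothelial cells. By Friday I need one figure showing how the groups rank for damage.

Most people would plot the first outflow, expecting it to hold everything storage loosened. But its hepatocyte share can read roughly eightfold lower after severe ischemia than after moderate ischemia, because the worst livers yield their intact hepatocytes later. My three-day group could look nearly healthy.

I will use the reservoir files, which cover the whole recirculation, and plot 100 × hepatocytes / all nucleated cells alongside absolute counts. The evidence for this is thin, so I will rank only groups and check that the share rises with aspartate aminotransferase.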